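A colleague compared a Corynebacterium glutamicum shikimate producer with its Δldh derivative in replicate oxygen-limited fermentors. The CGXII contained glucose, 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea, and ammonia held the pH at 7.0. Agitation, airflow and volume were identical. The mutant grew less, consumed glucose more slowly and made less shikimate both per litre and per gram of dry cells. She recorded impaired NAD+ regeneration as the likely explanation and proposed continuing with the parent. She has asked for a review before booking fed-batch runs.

Her decision is sound. Poor Δldh growth can mislead when urea has been omitted from CGXII under ammonia pH control. The mutant then makes less acid, draws less ammonia and has no urea to provide nitrogen and CO2, so a defect that depends on the medium can look permanent. Her vessels already contained the standard 5 g/L of urea, added by filtration. That explanation does not apply, and she needs no rescue experiment.

She can finish the comparison in the usual way.

1. Confirm that biomass and titre were compared at a common sampling time, and plot the individual replicates. The differences should be clear against the variation between vessels.
2. Report agitation, airflow and working volume. These were matched, which supports a fair comparison of oxygen supply even when the probes read zero.
3. Tabulate titre, yield as product formed divided by glucose consumed, and volumetric productivity as titre divided by elapsed time. Keep her product per biomass values alongside them. The mutant trails on that measure too, so its low cell density is not concealing a better producer.
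4. Report the growth defect as a cost of the deletion under these conditions. Lactate formation is a major route for reoxidising NADH when oxygen is scarce, so her interpretation is reasonable. She should retain the word "likely", because she has not measured redox state. Complementation and NADH/NAD+ measurements would support a mechanistic claim, but choosing a strain does not require them.
5. Take the parent into fed-batch on the same medium, following titre, yield, productivity and by-products. Several oxygen levels are worth including during process development, because the best supply depends on the product.

The mutant can be stored with its records, and she can book the runs as proposed.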